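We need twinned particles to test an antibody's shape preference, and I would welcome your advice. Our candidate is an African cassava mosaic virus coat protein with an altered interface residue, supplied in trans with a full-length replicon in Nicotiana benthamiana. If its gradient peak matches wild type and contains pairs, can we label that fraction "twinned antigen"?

Look at the junctions before labelling it. Even wild-type geminivirus coat proteins expressed like this make many doubles, two adjoining isometric shells. Interface mutants of a related begomovirus can band normally with no detectable geminates, so regard your pairs as unidentified.

Dialyse matched mutant and wild-type peaks, negatively stain them and compare coded electron micrographs. A geminate must have a straight, full-width dividing line. Expect a mixture in wild type. Label each fraction with its geminate share, and reject the candidate if only the control shows that line.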